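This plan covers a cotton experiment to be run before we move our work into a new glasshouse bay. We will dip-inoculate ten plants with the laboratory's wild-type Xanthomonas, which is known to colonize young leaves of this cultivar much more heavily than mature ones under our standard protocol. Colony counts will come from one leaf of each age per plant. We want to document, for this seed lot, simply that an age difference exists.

Rationale. A second, attenuated strain is needed when similar wild-type counts might be mistaken for similar resistance. That risk arises in Arabidopsis Col-0, where DC3000 can grow equally in young and mature leaves although its coronatine-deficient mutant grows more in young ones. Laboratories differ in whether they see this, so anyone asking that question should check with both strains in their own plants. In our cotton system, wild type already separates the ages, and we need only show that the difference exists. The standard single-strain design is sufficient.

Sampling. Before inoculation, we will tag one expanding leaf and one full-sized, nonsenescent leaf on each plant. Taking both from the same plant keeps variation between plants out of the age comparison.

Inoculation. All plants will be dipped in the same suspension for the same length of time, following the standard protocol. Additional leaves of both ages will be sampled on day zero, since unequal delivery could be mistaken for unequal growth. If starting counts differ, we will correct delivery before running the comparison.

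Counting. On the usual harvest day, we will surface-sterilize the tagged leaves, cut discs of known area, grind them and plate serial dilutions. Counts will be converted to log₁₀ CFU/cm². Replicate plates will be averaged so that each leaf contributes one value.

Analysis. For every plant, we will subtract the mature-leaf value from the young-leaf value. We will report the mean of these differences with a 95% confidence interval, calculated as the mean ± t × SD/√n, where SD is the standard deviation of the differences, n is the number of plants and t has n − 1 degrees of freedom.

Interpretation. An interval lying wholly above zero will document heavier colonization of young leaves under these conditions. We will not infer a mechanism or assume that other strains give a gap of the same size. We will proceed with wild type alone and report the paired difference.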